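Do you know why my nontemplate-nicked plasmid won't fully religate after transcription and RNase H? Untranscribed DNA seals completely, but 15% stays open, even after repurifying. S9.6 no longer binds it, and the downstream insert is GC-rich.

My best bet is that the nicked strand has folded up on itself. R-loops start readily at a nontemplate nick and can peel that strand away as a free flap, which can form structures that outlast the RNA. Ordinary hairpins are probably enough, though a G-rich flap might also form a quadruplex. S9.6 would then have nothing to bind, but the ends wouldn't line up for ligase, and repurifying wouldn't necessarily unfold them.

The next candidate is a scrap of RNA left on the template near the nick. RNase H can leave fragments too short for good S9.6 binding, and GC-rich ones may hold on well enough to obstruct reannealing. Less likely, the ends have been altered during the incubations, leaving a small gap or no 5′ phosphate.

I'd split the purified sample four ways before ligating. Leave one aliquot untreated. Heat the second to 80 °C for five minutes in TE with 50 mM LiCl and cool it slowly, avoiding potassium because it stabilizes quadruplexes. Give the third fresh RNase H, then RNase A in low salt, for 30 minutes each at 37 °C, and clean it up. Treat the fourth with T4 polynucleotide kinase and ATP. Compare them on an ethidium gel, alongside untranscribed DNA taken through the same incubations, including RNase H, to catch contaminating activities.

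Rescue by heat but not RNases points to folded DNA, rescue by RNases points to residual RNA, and rescue by kinase means a missing phosphate. If nothing works, try T4 DNA polymerase with dNTPs for 15 minutes at 12 °C before ligation to fill any gaps, though a molecule with a folded 5′ flap still won't seal.

A very stable hairpin or quadruplex can survive heating or simply refold, so the fallback is to move the nick farther from the insert, ideally outside the transcribed region or where the next 200 or so nontemplate nucleotides are predicted to fold poorly. Keeping potassium out of the reactions (standard RNase H buffer often contains it) helps with quadruplexes but won't prevent hairpins. If you just need closed circles, T5 exonuclease will remove the open fraction, though that also discards the molecules that may carry the interesting structure.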